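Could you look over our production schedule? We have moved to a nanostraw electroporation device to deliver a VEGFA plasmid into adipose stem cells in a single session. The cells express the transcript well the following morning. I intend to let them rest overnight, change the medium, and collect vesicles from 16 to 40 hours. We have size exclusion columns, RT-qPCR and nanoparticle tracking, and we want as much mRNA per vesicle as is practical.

Keep the overnight medium, because it may contain your best material. After plasmid nanoelectroporation, vesicle mRNA can peak with cellular mRNA at around 8 hours, ahead of the particle peak at around 12. It can then fall quickly even though the cells are still expressing and secreting. Your schedule could miss most of the loading.

Those timings have a narrow basis and may shift with nanostraws, so run this pilot first.

1. Prepare replicate cultures that receive plasmid, pulses with buffer alone, or no treatment. Poration itself raises particle release, so extra particles do not demonstrate loading.
2. Starting at the pulse, remove and replace all medium every 4 hours until hour 32. Keep the fractions separate.
3. Isolate small vesicles on your columns, and determine the total particle number, N, in each fraction.
4. Extract the RNA, treat it with DNase, and determine total VEGFA copies, M, from a synthetic mRNA standard curve. Compare with the control cultures to gauge native VEGFA.
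5. Run reactions without reverse transcriptase. If they are essentially blank, an early peak should not be written off as leftover plasmid.
6. Calculate M/N for each fraction. For every possible stopping time, also calculate yield, ΣM, and pooled loading, ΣM/ΣN, summing from time zero.
7. End collection where later fractions contribute many particles but few copies. A general starting window is 0–16 hours. Since you value copies per vesicle, test stopping at 8 and 12 hours, and check that the yield covers your dose.
8. Confirm that the chosen pool contains full-length transcript and makes recipient cells produce VEGF-A protein.

Repeat the pilot if you change the cells, cargo or pulse settings. Strong expression the next morning tells you that delivery worked, but it cannot tell you whether vesicles are still being loaded.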